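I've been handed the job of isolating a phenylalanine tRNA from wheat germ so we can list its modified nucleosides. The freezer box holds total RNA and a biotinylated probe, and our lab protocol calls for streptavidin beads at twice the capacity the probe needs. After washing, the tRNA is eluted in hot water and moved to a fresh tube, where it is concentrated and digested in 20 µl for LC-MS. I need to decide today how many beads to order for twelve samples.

Does that twofold excess matter? It would if I were digesting directly on the pellet in a few drops, where spare beads can take away most of the signal. Then I would use just enough to bind the probe and turn to more RNA for bigger peaks.

But my tRNA is eluted and transferred first. The enzymes never meet the beads, so the pellet can neither hinder digestion nor hold on to the nucleosides. I'll follow the protocol as written and order enough for twelve samples at the usual excess.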